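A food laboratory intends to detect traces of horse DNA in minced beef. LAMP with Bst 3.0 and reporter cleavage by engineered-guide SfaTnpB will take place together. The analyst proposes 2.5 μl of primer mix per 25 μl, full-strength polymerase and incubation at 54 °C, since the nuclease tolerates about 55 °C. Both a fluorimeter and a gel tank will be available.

**Will adulterated mince fluoresce?**
No. This concentrated mix makes amplicon at 54–65 °C but yields no reporter signal.

**Is heat to blame?**
At 60 °C and above, the best guess is largely yes, with heat weakening an enzyme that primers and polymerase are known to inhibit jointly. Near 54 °C, surplus amplicon and an unstable nuclease–guide complex are just candidates.

**What should the analyst change?**
Detection peaks at 46–48 °C in a diluted mix, sometimes without visible bands. Use that range with 1.0–1.5 μl of primer mix per 35 μl, and assess it by fluorescence and the fewest copies detected.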